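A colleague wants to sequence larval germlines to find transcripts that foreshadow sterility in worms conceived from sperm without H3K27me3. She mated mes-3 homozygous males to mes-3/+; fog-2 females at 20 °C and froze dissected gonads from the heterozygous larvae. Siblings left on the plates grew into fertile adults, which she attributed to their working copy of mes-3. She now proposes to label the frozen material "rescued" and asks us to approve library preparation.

Hold the libraries, because these larvae may never have been at risk. The sterility is reported to need mothers that combine mes-3/+ with homozygous fem-2(ts). With such mothers, most heterozygous offspring are sterile too, so a working zygotic copy is a poor first explanation for her fertile plates. Using fog-2 may have removed the sensitization.

She should collect again from mes-3(bn35)/hT2-GFP; fem-2(b245ts), kept at 15 °C. She needs to move L4 hermaphrodites to 24 °C, take their GFP-positive daughters, and verify that these cannot self. Their mates should be males raised at 15 °C from the same stock, GFP-negative for unmarked sperm and GFP-positive for controls. Mating and all offspring growth belong at 15 °C.

In each of at least three independent collections, she should let some siblings mature. Sequencing can begin once they show high sterility from unmarked sperm and little in controls of the same genotype.

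The background requirement was reported without comparative data, so she should repeat her fog-2 cross alongside. Meanwhile, the frozen tubes should be labeled by maternal genotype and temperature.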